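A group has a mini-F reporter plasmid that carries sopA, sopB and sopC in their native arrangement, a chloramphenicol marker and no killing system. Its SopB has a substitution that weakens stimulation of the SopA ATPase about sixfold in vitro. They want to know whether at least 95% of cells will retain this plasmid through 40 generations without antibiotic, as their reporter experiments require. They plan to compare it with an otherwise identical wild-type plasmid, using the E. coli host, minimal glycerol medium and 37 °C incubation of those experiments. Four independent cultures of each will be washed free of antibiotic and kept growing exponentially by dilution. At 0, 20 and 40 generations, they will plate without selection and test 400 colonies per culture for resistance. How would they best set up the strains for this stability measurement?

Retaining 95% over 40 generations allows a net loss of only about 0.13% per generation. A plasmid with as few copies as mini-F needs effective partition to achieve that, and a sixfold defect in ATPase stimulation in vitro does not translate predictably into a loss rate. The measurement is therefore worth making.

Could anything make a poorly partitioned plasmid look stable? There is no killing system to remove cells that lose it, washing removes the antibiotic, and plating without selection lets those cells be counted. Continued dilution ensures that the generations actually occur. Copy number and growth rate affect loss, but the host, medium and temperature are those of the intended experiments, so their influence belongs in the answer.

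The substitution might also alter SopB abundance or regulation of the sop operon, and plasmid-free cells might outgrow their neighbors. Either would complicate a claim about how ATP hydrolysis drives partition. Neither distorts the practical quantity sought, which is the fraction of cells still carrying this plasmid. Supplying the Sop proteins from a separate, controlled promoter would measure a different system from the one they will use. Putting both plasmids in one cell would be worse, since they would be incompatible and wild-type SopB could complement the mutant.

The sampling is adequate. Near 95% retention, 400 colonies give a standard error of about 1.1 percentage points per culture, or a little over half a point across four cultures that agree. The starting sample reveals any initial plasmid-free fraction, and the wild type shows whether the backbone is stable under these conditions. Only a result within a point or two of the threshold is likely to remain ambiguous.

Whether the mutant will pass is uncertain, but there is good reason to trust this design to find out. The group should introduce each intact plasmid separately into the reporter host, start each of the four cultures from its own colony under chloramphenicol, and proceed as proposed. No further strain engineering is needed.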